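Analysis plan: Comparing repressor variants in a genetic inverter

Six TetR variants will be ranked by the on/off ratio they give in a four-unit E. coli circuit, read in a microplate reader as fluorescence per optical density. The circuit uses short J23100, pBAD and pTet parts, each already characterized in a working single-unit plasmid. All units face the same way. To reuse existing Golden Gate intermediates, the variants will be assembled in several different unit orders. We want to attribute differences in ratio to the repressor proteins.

Each unit order places the promoters behind different four-base scars, inside the region RNA polymerase contacts upstream of the -35 box. That alone can shift expression more than tenfold, confounding variant with position. No common correction factor exists, because promoters respond differently to each scar.

Our first choice is to rebuild all variants in one working order with identical junctions. If orders must differ, we will proceed as follows.

1. We will estimate detectability as 1 + (B - 1)/f, where B is blank-corrected brightness relative to autofluorescence and f is the fold loss, taken as ten when unmeasured.
2. We will measure each promoter with a reporter behind every planned junction. Its working plasmid sets the target, and its worst junction hosts the library.
3. We will insert 36 random bases between scar and promoter by inverse PCR with two 5'-phosphorylated primers, each bearing 18 degenerate bases, followed by DpnI digestion and blunt ligation. Spacers designed to lack motifs and structure are too unpredictable to use untested.
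4. About two 96-well plates per library will be measured by flow cytometry, comparing geometric means with the target. Regulated promoters will be read induced and uninduced, with their regulators present.
5. Matching clones will be retested and sequenced. If none match, we will change the promoter or ribosome binding site.
6. Each spacer and promoter will become one part, with distinct spacers for repeated promoters to limit recombination. We will include pTet, since insulating even a scar-tolerant promoter can help a circuit.
7. One reference variant will be built in every planned order. We will rank variants across orders only if its expression and on/off ratio stay near target in the plate reader.

This approach rests on few promoters, downstream interactions are unvalidated, and polymerase can reach beyond 36 bases. Every final circuit will therefore be checked directly.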